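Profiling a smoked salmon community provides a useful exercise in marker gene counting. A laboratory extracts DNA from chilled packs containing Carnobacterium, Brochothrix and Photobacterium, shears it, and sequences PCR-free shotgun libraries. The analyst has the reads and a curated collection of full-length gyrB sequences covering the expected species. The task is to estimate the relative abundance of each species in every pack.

Counting gyrB alone is appropriate here. It misleads when broad degenerate primers draw most of a Firmicute's reads from the paralogue parE, in which case the two genes' counts must be added. These libraries involved no such amplification, so gyrB is sampled roughly in proportion to genome abundance.

Map the reads to the references, retaining confident gyrB matches. Divide each species' count by its gene length, then divide that value by the sum of the values for all species. Treat estimates based on few reads cautiously, since one gene captures little of a shotgun library.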